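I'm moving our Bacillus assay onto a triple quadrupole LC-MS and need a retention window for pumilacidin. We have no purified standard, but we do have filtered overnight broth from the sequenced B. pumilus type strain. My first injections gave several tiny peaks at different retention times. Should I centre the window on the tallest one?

Your chromatogram reflects what the strain made and what passed through the filter. Pumilacidins remain largely with cells, whereas broth commonly yields bacillibactin. Moreover, this type strain can show no pumilacidin despite possessing the cluster, so your tallest peak could be background. Extract a verified producer's cells with 50% acetonitrile containing 0.1% trifluoroacetic acid, and set the window from fragmentation-confirmed peaks absent from medium blanks. Include that producer in every batch. Report nondetection in the type strain only after confirming its identity and testing both fractions across media and culture ages.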